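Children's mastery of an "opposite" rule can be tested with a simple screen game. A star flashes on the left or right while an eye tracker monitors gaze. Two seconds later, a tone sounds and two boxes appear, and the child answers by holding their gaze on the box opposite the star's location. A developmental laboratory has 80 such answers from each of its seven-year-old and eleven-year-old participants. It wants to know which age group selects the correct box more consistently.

Calculate each child's proportion of correct answers and compare the age groups in the ordinary way. Report the difference in group means with a confidence interval, treating the child as the unit of analysis, and tabulate unanswered trials separately.

More elaborate treatment is needed when the scored response is a saccade launched shortly after a stimulus. The stimulus tends to capture gaze at about 100 ms in urgent tasks, while reflex-like errors often occur at 160–250 ms in unhurried ones. Average accuracy then depends partly on when people move, and should be broken down by cue-to-saccade time.

In this game, the boxes appear two seconds after the star. Its brief pull has ended before any answer is possible, and an early glance does not count as a choice. The simple proportion is therefore a suitable measure of remembering and applying the rule, although it says nothing about suppressing the first glance. Laboratories report mixed results on error timing, so confirm that accuracy is roughly level across the answer times in hand.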